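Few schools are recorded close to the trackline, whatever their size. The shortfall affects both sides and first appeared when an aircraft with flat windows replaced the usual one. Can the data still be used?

Yes, very probably. Flat windows stop observers looking straight down, leaving a blind strip that hides schools of every size on both sides. The standard remedy is to left-truncate the data from that aircraft.

- Find the cutoff by plotting its perpendicular distances in narrow bins and seeing where sightings reach their plateau. Check this against the geometry: the blind distance on each side is altitude divided by the tangent of the steepest viewing angle below horizontal. At 300 m and 60 degrees, that is about 170 m.
- Drop sightings inside the cutoff, subtract the cutoff from the remaining distances, and fit half-normal and hazard-rate models. Reduce the strip width to match, leaving line length unchanged. This treats the first fully visible distance as the trackline.
- Alternatively, keep the original distances and use your software's left-truncation option. This is preferable if detection is already falling at the cutoff, but it extrapolates into the unseen strip and is more sensitive to model choice.
- Fit the two aircraft separately if each has around 60 sightings or more. With fewer, apply the same cutoff to both and pool them with aircraft as a covariate.

Rerun with a somewhat larger cutoff. If density keeps rising, you are probably still in the partly obscured zone. A useful further test is to impose the same cutoff on the usual aircraft's data and see how far its estimate moves, which indicates the bias from assuming certain detection at the new line.

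If too few sightings remain, or the curve has no shoulder, fall back on encounter rates within a band both aircraft could see well, and report a relative index. Be cautious about any apparent change in abundance that coincides with the switch.

Before the replacement aircraft goes back, measure the steepest viewing angle from each seat with the observers sitting normally. For future flights, ask for bubble windows or add a belly camera.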